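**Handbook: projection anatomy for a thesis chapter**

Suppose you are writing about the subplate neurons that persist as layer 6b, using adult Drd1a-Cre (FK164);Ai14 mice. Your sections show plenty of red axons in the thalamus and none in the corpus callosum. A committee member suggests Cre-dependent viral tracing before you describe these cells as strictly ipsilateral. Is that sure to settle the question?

Not by itself. In this line, viral GFP does reveal callosal fibers where Ai14 shows none, despite its abundant thalamic labeling. However, the virus could label unintended cells, so build in a specificity check.

1. Slowly inject 200 nL of AAV2-CAG-Flex-ArchT-GFP on one side, leaving the pipette in for five minutes. A unilateral source makes crossed axons recognizable. Treat a Cre-negative littermate identically to expose Cre-independent expression.
2. Cover several areas across animals, including large, strongly expressing motor injections. These give clear callosal trajectories, which somatosensory injections do only sometimes. Record any spread into layer 6a or adjacent areas.
3. Allow three to four weeks for expression, perfuse with 4% formaldehyde, and postfix for 24 hours.
4. Image serially through both the callosum and the opposite cortex, starting at the mirror site, because branches can appear without a visible crossing.
5. Confirm that green somata are also red and that the littermate is blank. If either test fails, repeat at a lower dose.

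When both tests pass, describe the crossed axons in your chapter as a projection. List injections that show none as "not detected," with their areas and sizes.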